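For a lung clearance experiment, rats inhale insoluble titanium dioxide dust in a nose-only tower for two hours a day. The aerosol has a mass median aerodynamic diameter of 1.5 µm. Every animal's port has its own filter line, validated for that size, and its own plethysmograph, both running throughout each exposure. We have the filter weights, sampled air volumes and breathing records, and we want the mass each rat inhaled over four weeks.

In a short interval dt, an animal inhales a volume V dt, where V is its ventilation rate. That air carries a mass C × V dt, where C is the concentration at its nose. With steady concentration, session intake is therefore C multiplied by the total volume breathed.

The filter samples the same air. If it gains a blank-corrected mass m from a volume S, then C = m / S. Total intake follows as

I = Σ (m / S) × volume breathed,

summed over that rat's sessions.

This product can fall severalfold short in dusty workplaces, where inlets miss coarse particles, one average represents dissimilar workers, and breathing rate is assumed. An independent estimate from urine or lung burden is then needed for the most exposed people. In this tower, concentration and ventilation are measured for every animal throughout exposure, with sampling suited to the fine aerosol, so none of those gaps arises.

Use the sum as it stands, with no correction factor or confirming bioassay. Report it as inhaled mass, since only part of it deposits in the lungs.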